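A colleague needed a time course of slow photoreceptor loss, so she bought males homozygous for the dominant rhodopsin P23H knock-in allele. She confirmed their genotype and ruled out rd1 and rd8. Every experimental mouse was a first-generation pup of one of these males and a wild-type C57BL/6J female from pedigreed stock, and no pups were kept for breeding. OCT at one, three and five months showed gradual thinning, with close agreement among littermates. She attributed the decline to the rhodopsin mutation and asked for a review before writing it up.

Her interpretation is sound. A purchased slow-degeneration line can mislead when it is interbred, as rd6 colonies are, because hidden *Pde6b* rd10 escapes the rd1 assay and can become homozygous, destroying the outer nuclear layer by about six weeks. That situation calls for sequencing exon 13 in the founders. Here, however, every pup received a normal *Pde6b* copy from its wild-type mother, and none was bred further. Even a carrier father could not have produced an rd10 homozygote. She can report the time course as it stands, with no additional genotyping.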